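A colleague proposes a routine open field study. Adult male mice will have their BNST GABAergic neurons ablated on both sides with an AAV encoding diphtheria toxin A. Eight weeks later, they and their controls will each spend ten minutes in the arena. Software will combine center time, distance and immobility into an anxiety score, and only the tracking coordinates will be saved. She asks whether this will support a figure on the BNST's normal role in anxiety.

Film both groups through a transfer to a new cage, and have the footage scored blind for seizures before calculating any anxiety score. By eight weeks this lesion has made essentially all males epileptic, and they seize particularly in unfamiliar places. Coordinates alone could turn a seizure and its aftermath into low center time, short distance and high immobility.

She should film at her normal testing time and use the modified Racine scale, which runs from facial movements through nodding, unilateral clonus, bilateral clonus with rearing and falling to death. Unexplained deaths need review too, as more than a third of these mice die within four months. Negative footage would leave room for subtle seizures.

Should she see signs or unexplained stillness, the first follow-up is synchronized video and EEG during the open field test, including placement, in part of each group. She can then compare scores with and without seizures and recovery, although epilepsy may influence the intervening behavior too.

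I recommend revising the plan to save all video and, if the mice seize, captioning the figure as behavior after an ablation that also causes epilepsy.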